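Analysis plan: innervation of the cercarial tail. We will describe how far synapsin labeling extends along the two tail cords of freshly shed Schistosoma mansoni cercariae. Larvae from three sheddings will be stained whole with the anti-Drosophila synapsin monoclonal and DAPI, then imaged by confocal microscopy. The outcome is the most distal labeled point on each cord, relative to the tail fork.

Only specimens prepared without protease will be scored. They will receive 2 hours of fixation in 4% formaldehyde, a rinse, and 20 minutes of permeabilization in 1% SDS in PBS. Proteinase K, although an obvious way through the tegument, weakens synapsin labeling and could make a cord appear to end early.

Faint cords will not prompt enzymatic treatment, since it risks destroying the remaining epitope. Because that loss has not been quantified, no correction factor can rescue digested samples. Staining quality will be judged on neural structures, beginning with the cephalic neuropil.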